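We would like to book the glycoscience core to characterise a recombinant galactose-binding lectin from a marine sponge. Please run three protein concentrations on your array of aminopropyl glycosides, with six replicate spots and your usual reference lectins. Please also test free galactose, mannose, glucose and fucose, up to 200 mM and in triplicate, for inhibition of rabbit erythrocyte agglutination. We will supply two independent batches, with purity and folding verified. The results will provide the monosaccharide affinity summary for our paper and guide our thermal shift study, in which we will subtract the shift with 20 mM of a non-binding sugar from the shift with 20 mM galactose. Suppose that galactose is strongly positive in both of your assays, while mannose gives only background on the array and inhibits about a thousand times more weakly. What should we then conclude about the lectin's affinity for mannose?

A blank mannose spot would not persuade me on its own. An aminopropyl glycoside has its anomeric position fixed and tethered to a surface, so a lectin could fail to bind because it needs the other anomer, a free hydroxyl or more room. Does the inhibition assay close that gap? It uses free mannose, but reports only whether that sugar blocks the sites holding the erythrocytes. Imagine a separate pocket that buries the anomeric hydroxyl. It would reject the printed glycoside, and it would reject cell surface glycans for the same reason, since their sugars are also linked through that position. Free mannose could fill it without disturbing agglutination. One structural feature would thus produce both negatives, however many batches and replicates we ran.

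You could report that the lectin did not bind the immobilised mannoside and that mannose competed poorly in agglutination. Its affinity for free mannose would remain undetermined, and could even rival that for galactose. There may be no such pocket, but one with a dissociation constant of 1 mM would be about 95 percent occupied at 20 mM, so your subtraction could remove real stabilisation.

Keep the booking, and add isothermal titration calorimetry with free mannose and galactose, subtracting the heats of sugar injected into buffer, before you write the affinity summary or choose the control.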